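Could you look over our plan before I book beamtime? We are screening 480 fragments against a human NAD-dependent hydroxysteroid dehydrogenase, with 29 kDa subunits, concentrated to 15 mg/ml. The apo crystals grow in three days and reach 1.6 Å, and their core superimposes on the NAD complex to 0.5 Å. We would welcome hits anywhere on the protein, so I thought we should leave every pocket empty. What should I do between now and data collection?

I would change one thing first, which is to grow the crystals with saturating NAD.

PanDDA finds weak binders by flagging density that departs from the average over many crystals. Without NAD, the loops that normally grip it may sit differently in each crystal, and their false events can swamp the real ones. Neither 1.6 Å diffraction nor a matching core excludes this. Even though you welcome hits anywhere, filling that pocket costs little. Its ligands would probably be unselective, and the substrate site, interfaces and surface remain available.

1. Compare your two structures around the NAD site, looking for unbuilt residues, weak density and high B-factors. If NAD orders the region, or you cannot tell, use the holo form.
2. Add 5 mM NAD to the protein before setting drops. Your subunits are at about 0.5 mM, so this is roughly a tenfold excess. Leaving it on ice for 15–30 minutes is an optional precaution.
3. Estimate occupancy as L/(L + Kd), where L is free NAD in the drop, and aim above 95%. Leave out steroids and inhibitors.
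4. Run a 24-hour mock soak in 10% DMSO. Check that the NAD and its loops remain clear, and add NAD to the soak if they fade.
5. Run PanDDA on about 40 solvent-only crystals plus some soaks at 100 mM fragment. Events recurring on the same loops without fragment indicate heterogeneity. Complete the ground-state model, including partly ordered termini, and reconsider the protein state if they persist.
6. Soak the library. Inspect leftover density beside convincing ligands, since fragments can stabilize real alternative conformations, and test inhibition separately.

The evidence for this default is limited, so let your pilot confirm it. Keep the apo form only if you need the NAD pocket or an apo pilot shows a clean background.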